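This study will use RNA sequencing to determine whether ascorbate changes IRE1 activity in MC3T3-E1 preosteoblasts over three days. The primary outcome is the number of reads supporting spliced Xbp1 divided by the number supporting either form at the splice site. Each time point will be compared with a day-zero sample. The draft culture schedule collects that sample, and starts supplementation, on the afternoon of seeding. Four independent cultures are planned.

Day zero will be moved to at least 24 hours after seeding, and supplementation will begin then. These cells splice Xbp1 substantially while spreading after passage, with or without trypsin, peaking around six hours and recovering within a day. An afternoon reference would therefore be inflated, making later samples appear to decline and potentially concealing an ascorbate response. We will verify the day-zero fraction against subconfluent cells undisturbed for about 48 hours and extend the rest if it is higher. Every later harvest will include unsupplemented wells seeded at the same time.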